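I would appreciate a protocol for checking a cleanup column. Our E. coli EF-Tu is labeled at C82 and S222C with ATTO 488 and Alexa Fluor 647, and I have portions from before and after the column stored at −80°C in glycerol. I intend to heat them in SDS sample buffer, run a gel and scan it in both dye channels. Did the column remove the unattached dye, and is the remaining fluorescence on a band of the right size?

Most people would thaw the two portions and run them side by side, and that is the right approach here. Frozen storage needs attention when this construct is used to measure open and closed states by FRET. There, on anecdotal evidence, thawed protein sometimes has an extra population at efficiencies of about 0.9 to 1. Heating in SDS unfolds your protein, and your readout is where the dye migrates, so that concern does not apply.

1. Thaw both portions on ice, mix them gently and keep them away from bright light.

2. Take equal amounts of protein from each and add SDS sample buffer. Leave out bromophenol blue, which can interfere in the red channel near the front. Heat at 70°C for ten minutes.

3. Load the samples on a 12% polyacrylamide gel, along with a small amount of each free dye in separate lanes. Put a prestained ladder a few lanes away, because its bands may fluoresce.

4. Run the gel until the ladder has separated, stopping while the free dyes are still in the gel.

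5. Scan immediately, before fixing or staining, since free dye washes out. Excite near 488 nm for ATTO 488 and near 635 nm for Alexa Fluor 647, and choose settings that avoid saturated pixels.

6. Subtract the local background in each channel. Compare the signal at the free-dye position between the two samples. Treat the ratio of free to bound signal as approximate, because attachment can change a dye's brightness.

7. Stain with Coomassie and confirm that the main fluorescent band coincides with the protein band at roughly 43 kDa, allowing for any tag.

If the cleaned sample has its fluorescence in that band and little or none at the free-dye position, conclude that the column worked. If substantial free dye remains, repeat the cleanup.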